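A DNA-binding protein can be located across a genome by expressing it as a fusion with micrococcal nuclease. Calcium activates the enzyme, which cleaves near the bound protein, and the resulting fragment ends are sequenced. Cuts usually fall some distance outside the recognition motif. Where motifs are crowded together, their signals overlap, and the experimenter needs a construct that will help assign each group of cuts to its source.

Begin with the established linker of about 33 residues, counting its triple FLAG epitope. Although a shorter connection seems to promise tighter cuts, the position and flexibility of the tagged terminus appear to matter more. A long flexible tail makes trimming largely ineffective, while a terminus held far from DNA can make it disabling. Examine both ends of the protein, and consider tagging the other one to alter the pattern. This default has been tested on few proteins and may not be optimal, so assay cleavage by shorter designs alongside it.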